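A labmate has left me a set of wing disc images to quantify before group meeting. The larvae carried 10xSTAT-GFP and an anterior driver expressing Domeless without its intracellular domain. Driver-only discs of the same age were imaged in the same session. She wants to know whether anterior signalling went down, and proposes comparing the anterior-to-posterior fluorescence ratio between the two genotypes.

I should go ahead with her ratio. A posterior reference becomes misleading when the anterior is depleted of Stat92E or Domeless by RNAi. JAK/STAT then stops restraining Unpaired expression, and the extra ligand spreads to posterior cells, raising their signalling and sometimes changing their fate. Her flies express the receptor without its intracellular domain. That protein still binds Unpaired and traps it, so it blocks the pathway without a comparable effect on the neighbours.

I will outline equivalent anterior and posterior regions in every disc, subtract background and divide the anterior mean by the posterior mean. Then I will compare the genotypes, with one ratio per disc. The driver-only ratios account for the reporter's naturally uneven pattern, so I need not assume that a normal disc gives exactly one.

A lower ratio in her experimental discs can be read as reduced anterior signalling. Some remaining GFP would be unsurprising, since this construct may give only a partial block. The images in hand are enough to answer her question.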